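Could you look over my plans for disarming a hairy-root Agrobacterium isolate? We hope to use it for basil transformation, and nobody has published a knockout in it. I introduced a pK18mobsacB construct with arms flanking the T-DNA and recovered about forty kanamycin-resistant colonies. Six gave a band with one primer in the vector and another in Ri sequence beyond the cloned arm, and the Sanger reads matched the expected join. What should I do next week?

Take two or three of those six clones straight into the second crossover by growing them overnight without kanamycin and plating dilutions on 10% sucrose. Freeze some of each first.

An unfamiliar isolate does deserve caution, because some strains never integrate a suicide plasmid, and native kanamycin resistance can disguise that failure. Had your colonies all lacked a junction, I would have suggested rebuilding on a replicating backbone. Your reads connect the vector to Ri DNA outside the arm, which establishes integration. Rebuilding would only cost you time and leave an FRT scar.

Once the sucrose plates grow, patch a few dozen colonies with and without kanamycin, and keep the sensitive ones. Amplify across the target from outside both arms. Expect a mixture of deletions and parental revertants, and retain clones that give the short product and lack an internal T-DNA band.

Finally, sequence the genome to check the rest of the Ri plasmid. Confirm that hairy roots no longer form alongside a parental control, and test delivery separately with a reporter.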